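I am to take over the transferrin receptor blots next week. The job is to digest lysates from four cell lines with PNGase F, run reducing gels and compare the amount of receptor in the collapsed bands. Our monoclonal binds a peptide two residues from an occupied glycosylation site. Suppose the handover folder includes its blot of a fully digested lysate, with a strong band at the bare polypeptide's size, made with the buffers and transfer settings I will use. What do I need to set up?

An epitope that close to a glycan reminds me of AP33, which binds without sugar but gives an empty lane on reducing blots of soluble H77 hepatitis C E2 after PNGase F. With an untried antibody, I would therefore want a second probe.

The blot in the folder answers that question, though. This antibody detects this receptor, fully digested, under my conditions. Whatever lies behind the E2 blank, it gives me no reason to change reagents. I will run each digest beside its mock, probe with our usual monoclonal and quantify as planned.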